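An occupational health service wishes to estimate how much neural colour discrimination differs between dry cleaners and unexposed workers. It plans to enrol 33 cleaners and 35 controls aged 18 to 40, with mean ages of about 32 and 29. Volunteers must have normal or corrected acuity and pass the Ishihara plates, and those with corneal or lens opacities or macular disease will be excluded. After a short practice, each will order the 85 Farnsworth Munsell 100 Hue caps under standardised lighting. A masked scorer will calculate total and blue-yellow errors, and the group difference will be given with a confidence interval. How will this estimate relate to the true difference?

Let's start with what the caps measure. Errors rise whenever neighbouring hues become harder to distinguish, whether the cause is optical or neural. A yellower lens absorbs short wavelengths and can produce blue-yellow errors, and excluding opacities does not remove ordinary yellowing.

So suppose we had no neural difference at all. What would the lens give us? Our cleaners are about three years older, but everyone is 40 or younger, where yellowing is slow and hue scores change little with age. As a rough estimate, three years would add a few error points, against differences of tens of points between healthy individuals. To mimic a substantial deficit, we would need the cleaners' lenses to be effectively decades older. Nothing here suggests that, particularly with visible lens disease excluded.

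We should also ask whether screening hides the signal. The Ishihara plates mainly remove congenital red-green defects, and people with mild acquired blue-yellow loss generally pass. We might lose a rare, severely affected worker, but we keep the subtle changes we are looking for. Shared lighting and practice give neither group an obvious advantage.

We should therefore expect the estimate to be a reasonable reflection of the true neural difference among eligible workers, with neural including both retina and brain. Any upward bias from age or lens colour should be small beside the sampling uncertainty, and we can include age as a covariate. With 33 and 35 people, the 95% interval will extend roughly half a standard deviation either side, so a very small deficit could remain unresolved.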